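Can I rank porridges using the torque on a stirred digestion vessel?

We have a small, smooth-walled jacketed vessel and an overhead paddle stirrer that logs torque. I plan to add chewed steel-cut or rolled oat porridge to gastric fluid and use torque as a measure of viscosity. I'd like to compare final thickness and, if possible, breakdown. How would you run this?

Before trusting the torque, find out whether the porridge actually mixes. In the Rapid Visco Analyser, which also turns a paddle in a smooth cup, chewed cereal is swept around as a mass and mixes poorly. The reports are only incidental and don't establish how much readings change. Your vessel may or may not behave alike, so cut short a practice run of each porridge and look for a clump sitting on the paddle.

If either drags, try wall baffles. What works for porridge in the analyser is keeping the standard paddle and spacing three upright plastic strips, 1 × 1 × 50 mm apiece, evenly around the cup. That leaves a gap of roughly 1 mm. Those dimensions belong to that cup, so make sure your paddle turns freely, then interrupt another run to verify mixing.

Here is the recipe that works in the baffled analyser:

1. Leave out the first three boluses your chewer produces.
2. Find the dry matter of each porridge's bolus, and add water to reach about 25% solids. Porridge boluses can already be wetter than that, so check yours.
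3. Add gastric fluid containing pepsin and set pH 3, ending at a 1:1 dilution with about 12.5% solids in 25 ml.
4. Hold at 37 °C and 120 rpm for two hours, taking a reading each second.

Mixing at other solids levels or speeds isn't established, so do your checks under the exact conditions you'll use.

Judge thickness from the final baseline torque, as a comparative measure. Keep spikes separate. In the baffled analyser they fade after some 20 to 90 minutes and may be chunks catching at the strips, which makes their duration just a hint of breakdown speed. It doesn't track final particle size. To get that, neutralise with bicarbonate and wet-sieve on the same day, from 3150 down to 250 µm.

If neither porridge drags, leave your vessel alone. If one does, confirm that baffles mix it, then use them for every sample without changing the settings.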